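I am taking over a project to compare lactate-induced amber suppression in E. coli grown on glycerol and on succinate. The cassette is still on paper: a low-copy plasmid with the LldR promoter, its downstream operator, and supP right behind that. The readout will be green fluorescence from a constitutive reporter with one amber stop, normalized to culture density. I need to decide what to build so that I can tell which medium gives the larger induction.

The fluorescence comes at the end of a chain. Lactate turns on transcription, the transcript yields mature tRNA, and that tRNA inserts leucine at the stop so that GFP can be finished. An active promoter gives me nothing if the middle step fails.

That step is the weak point on my map. The operator gets transcribed onto the front of supP, and this particular fusion can wipe out suppression. I would have trusted RNase P to tidy it up like any leader, and I might have ended up comparing two backgrounds.

I need a hammerhead ribozyme between operator and tRNA, since that restores activity in this system. I'll set cleavage immediately before supP's first nucleotide and make the hammerhead's 5′ arm the complement of the tRNA's leading bases. The operators stay put for repression. Borrowing a natural leader instead would be an unproven shortcut.

For the host, I want normal release factors and no resident suppressor. I'll build the ribozyme cassette and run it in both media, with and without lactate, beside constitutive-suppressor and no-suppressor controls.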